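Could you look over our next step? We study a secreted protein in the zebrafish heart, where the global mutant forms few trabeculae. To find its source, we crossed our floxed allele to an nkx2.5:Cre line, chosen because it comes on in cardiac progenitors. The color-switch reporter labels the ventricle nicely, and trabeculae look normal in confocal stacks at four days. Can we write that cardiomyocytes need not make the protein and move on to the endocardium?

Writing that now could rule out the very cells that matter. Early Cre activity does not guarantee complete deletion, and your reporter records only its own recombination. Cardiomyocytes that escape deletion may secrete enough protein for the whole wall, so a later driver could reveal a defect that this one hides.

1. Measure loss in cardiomyocytes as trabeculae form. This matters most. Quantify the intact allele in sorted cells, or use an in situ probe lying within the floxed exon. If a fraction p of alleles is deleted, the null fraction of cells lies between max(0, 2p − 1) and p. At p = 0.7, between 30% and 60% of cells still have a working copy.

2. Repeat with an independent driver, such as myl7:CreERT2 induced before trabeculation. Include Cre-only fish given the same treatment. If deletion is incomplete, consider flox/null fish, which need only one recombination event per cell.

3. Let the global mutant determine the readout, which here means trabecular number and spacing.

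4. Score several stages, concentrating on structures formed after each driver becomes active. Report the fraction of larvae affected, because an average can hide a defect present in only some.

5. If the drivers disagree, compare their deletion efficiencies and expression domains. Exclude deletion outside the myocardium before assigning the defect to it. Labs have had mixed results with this approach, so check both lines on your allele without assuming that either is better.

6. For now, write: "No trabeculation defect was detected in nkx2.5:Cre;flox/flox larvae at four days. Because deletion may be incomplete, this does not exclude a myocardial requirement."

If loss proves timely and nearly complete, the second driver matters less, and you can call the gene dispensable there for the stages and traits examined. Combined deletions can then test compensation by a paralog or the endocardium. An endocardial phenotype alone would not exclude a myocardial role.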